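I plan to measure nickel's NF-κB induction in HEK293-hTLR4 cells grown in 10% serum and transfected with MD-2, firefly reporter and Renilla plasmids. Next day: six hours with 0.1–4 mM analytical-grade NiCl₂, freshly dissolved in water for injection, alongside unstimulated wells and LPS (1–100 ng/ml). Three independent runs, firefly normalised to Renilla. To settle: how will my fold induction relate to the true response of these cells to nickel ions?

TLR4/MD-2 cells, helped by soluble CD14 in serum, can respond to roughly 0.1 ng/ml LPS or somewhat less, so endotoxin carried in with the nickel could count as nickel signal. How much could there be?

Water for injection contains under 0.25 EU/ml, roughly 0.025 ng/ml, and is diluted further in the well. The top dose, 4 mM, is about 1 mg/ml of the hexahydrate. To supply even 0.1 ng/ml LPS, the salt would need about 100 ng/g, or roughly 1,000 EU/g, and ten times that to match my lowest LPS dose. That is implausible for an analytical-grade inorganic salt, and fresh solutions leave no time for bacterial growth. Any background from serum is shared with the unstimulated wells.

Nickel itself activates human TLR4 by binding histidines on the receptor, so a real response is expected in this concentration range.

My fold induction should therefore fairly reflect these cells' NF-κB response to nickel ions, without meaningful inflation by endotoxin. I will proceed as planned and report each dose as the mean and spread of three runs.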